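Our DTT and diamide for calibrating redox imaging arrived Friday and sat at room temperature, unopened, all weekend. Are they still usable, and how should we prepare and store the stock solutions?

Yes, both should be fine. Unopened, dry DTT and diamide tolerate a weekend at room temperature. Put them away desiccated at the label temperatures, usually 4 °C or −20 °C for DTT and −20 °C for diamide, and let the bottles warm up before opening so that moisture doesn't condense inside.

For DTT, make a 1 M stock by dissolving 154 mg in water to a final volume of 1 mL. Freeze single-use aliquots of 50 to 100 µL at −20 °C, where they keep for six months to a year. It oxidises in solution, faster when warm or alkaline, so keep the thawed aliquot on ice and discard it at the end of the day.

For diamide, make a 100 mM stock at 17.2 mg/mL in water, or 0.5 M at 86 mg/mL in dry DMSO. I'd use the DMSO stock for storage, in small aliquots at −20 °C protected from light, and replace it every few months. Water is better if your cells are sensitive to solvent, but make that stock fresh. Weigh both powders in a hood, wearing gloves.

Dilute into warm imaging buffer just before use. Good starting points are 5 to 10 mM DTT for full reduction and 0.5 to 1 mM diamide for full oxidation, with plant tissue often needing more. Allow roughly five to ten minutes, until the ratio plateaus. The two reagents consume each other, so wash two or three times between them or use separate dishes, and keep acquisition settings identical throughout.

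On your first run, double each concentration once the signal has levelled off. If the ratio moves no further, you have reached the endpoints and confirmed that your stocks are adequate. Should diamide prove harsh on your cells, 1 mM hydrogen peroxide is a useful alternative to try.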